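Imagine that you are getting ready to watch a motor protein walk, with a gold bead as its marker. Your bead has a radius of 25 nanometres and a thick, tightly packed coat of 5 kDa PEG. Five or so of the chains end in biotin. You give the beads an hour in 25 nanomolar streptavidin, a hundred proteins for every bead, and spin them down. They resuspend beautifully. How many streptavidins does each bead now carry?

You probably said five, because the affinity is enormous. The answer may well be less than one. Affinity tells you where binding ends up, and you waited only an hour. Each biotin sits among chains as long as its own, many a little longer, and they appear to hide it. The on-rate can sink from ten million per molar per second to a few hundred.

Multiply four hundred by 25 nanomolar by 3,600 seconds and you get about 0.04. Occupancy is one minus e to the minus that number, so roughly four percent. That is 0.2 proteins per bead, with four beads in five empty.

The cure is to lower the surroundings. Use 3 kDa PEG around your 5 kDa tethers.

Then ask the beads to bind something. Wash them, match their concentrations, and count early landings on biotinylated glass, subtracting a blocked control and staying well under the transport limit. Divide by the rate for saturated beads with exposed biotins, and multiply by at most five. That estimates loading, provided capture is proportional to it. These numbers rest on few systems, so titrate your own.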